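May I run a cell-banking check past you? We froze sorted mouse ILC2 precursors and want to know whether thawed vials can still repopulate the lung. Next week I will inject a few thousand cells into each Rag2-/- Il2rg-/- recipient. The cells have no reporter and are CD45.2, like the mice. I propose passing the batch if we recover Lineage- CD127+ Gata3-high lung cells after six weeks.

A dead vial could pass that test, because this recipient strain sometimes has its own small lung population with exactly that phenotype. Some facilities find none, and the evidence is slim, so examine your stock directly.

Reserve several mice for buffer alone, treating them identically otherwise, and give others fresh precursors as a positive control. Include ST2 and CD25 in the stain, as the endogenous cells lack both. Confirm that buffer-only lungs contain almost no double-positive cells within your gate, and release the batch only if thawed cells produce distinctly more.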